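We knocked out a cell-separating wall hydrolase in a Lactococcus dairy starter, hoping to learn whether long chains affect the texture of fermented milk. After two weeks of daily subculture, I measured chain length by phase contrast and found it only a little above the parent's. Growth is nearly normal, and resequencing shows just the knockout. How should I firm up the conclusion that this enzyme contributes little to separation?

The natural move is to count more cells from today's culture, but that could just measure adaptation more precisely. Separation defects can fade within about five transfers without any detectable suppressor. Evidence comes from one other species, so test yours.

Remake several independent knockouts, freezing and examining them immediately. Subculture them and the parent as often as your current strain, then compare early and late stocks together with minimal regrowth, watching the longest chains. If those disappear, report both states with passage numbers and judge the enzyme by the earliest.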